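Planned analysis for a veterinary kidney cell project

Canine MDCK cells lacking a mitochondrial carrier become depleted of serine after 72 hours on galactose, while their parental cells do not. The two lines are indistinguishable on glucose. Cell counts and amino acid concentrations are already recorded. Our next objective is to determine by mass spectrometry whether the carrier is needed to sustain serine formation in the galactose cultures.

Serine labeling data arise when tracer carbon passes through 3-phosphoglycerate and phosphoserine, so a poorly labeled precursor obscures everything downstream. Glutamine and galactose both supply that precursor weakly. We will therefore add [U-¹³C₆]glucose directly to the 72-hour cultures, keeping their medium, and extract at 10 and 30 minutes, when an established block should still show.

Provided that 3-phosphoglycerate M+3 fractions are high and comparable, reduced product fractions will indicate impaired synthesis. As the approach has little validation, untouched cultures will be checked for precursor buildup and product depletion.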